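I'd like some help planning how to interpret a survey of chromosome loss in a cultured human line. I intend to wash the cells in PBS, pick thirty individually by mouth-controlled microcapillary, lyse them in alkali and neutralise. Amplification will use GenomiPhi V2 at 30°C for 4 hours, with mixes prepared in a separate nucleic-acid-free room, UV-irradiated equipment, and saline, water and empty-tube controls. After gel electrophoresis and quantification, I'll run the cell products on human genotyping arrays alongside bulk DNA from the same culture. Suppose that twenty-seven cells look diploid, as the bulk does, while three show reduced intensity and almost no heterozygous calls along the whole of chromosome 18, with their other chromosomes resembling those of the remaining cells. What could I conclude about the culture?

The telling detail is that intensity and heterozygosity fall together along one entire chromosome. Single-cell amplification causes allele dropout, but in patches throughout the genome. It can also amplify stray human DNA, but that would tend to add alleles across chromosomes, and could not plausibly erase one copy of chromosome 18 in three separate cells. The reduced intensity also argues against copy-neutral loss of heterozygosity.

You could conclude that the culture is mosaic, with a minority of cells monosomic for chromosome 18. Your estimate is 10%, with a rough 95% interval of 2–27%. The diploid-looking bulk is consistent with this, since such a minority lowers average chromosome 18 dosage by only about 5%.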